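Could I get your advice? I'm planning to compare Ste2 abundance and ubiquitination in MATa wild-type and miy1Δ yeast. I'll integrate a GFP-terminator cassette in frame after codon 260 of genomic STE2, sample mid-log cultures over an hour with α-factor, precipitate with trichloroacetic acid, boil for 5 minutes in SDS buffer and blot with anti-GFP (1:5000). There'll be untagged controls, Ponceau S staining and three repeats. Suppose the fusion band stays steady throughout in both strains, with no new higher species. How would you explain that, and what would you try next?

The first question is whether the fusion represents the receptor whose turnover is of interest. Ste2 has 431 residues and seven transmembrane helices, with its cytoplasmic tail starting near residue 300. A GFP-terminator cassette after codon 260 ends the protein within roughly the sixth helix. It removes the seventh helix and the entire tail, including the phosphorylation sites and lysines, such as K337, that drive pheromone-induced ubiquitination and endocytosis. The fragment is unlikely to signal and may be largely retained in the endoplasmic reticulum. These haploid cells have no other STE2 copy.

Using the same construct in both strains does not cancel this defect, because both lose the process on which Miy1 is proposed to act. Any remaining turnover would probably reflect quality control of a broken membrane protein. Untagged controls and Ponceau staining would still look fine.

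Boiling is a secondary risk, since it can aggregate Ste2 and keep it out of the gel. Scarce ubiquitin conjugates can also escape detection in whole lysates. Either could hide higher species, but neither explains an unresponsive main band as well as the missing tail does.

The steady band therefore most likely reflects a truncated, nonfunctional receptor and says nothing reliable about Miy1. The next step is to rebuild both strains with GFP after codon 431, then confirm pheromone responsiveness by halo or shmoo assay and movement from surface to vacuole by microscopy. The time course should be repeated with cycloheximide, with and without α-factor, warming samples in urea-SDS buffer at about 37°C. Wild type should show higher species within minutes, followed by loss of full-length fusion and accumulation of free GFP. Denaturing GFP immunoprecipitation with N-ethylmaleimide, followed by an anti-ubiquitin blot, would distinguish ubiquitination from phosphorylation and allow a meaningful comparison with miy1Δ.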